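Filming airway cilia is meant to reveal whether a chemical harms them. Software reports how fast they beat and how much of the picture moves. Both figures can stay substantial when most of the tissue is dead, possibly because loose cells and debris supply the flicker behind both calculations.

Naming freshwater bacteria has a similar trap. Several methods may place a gene sequence in the same wrong genus, because all start from a reference alignment with a few misplaced bases. In either field, results that seem to corroborate each other have passed through one fallible step.

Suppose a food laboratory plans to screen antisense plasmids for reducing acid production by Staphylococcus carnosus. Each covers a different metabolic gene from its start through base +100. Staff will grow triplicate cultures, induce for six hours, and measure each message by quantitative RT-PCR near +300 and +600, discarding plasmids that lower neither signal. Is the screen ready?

Once again, two verdicts depend on one source and would go astray together. The message's tail stands in for the flickering pixels or the alignment. It can remain plentiful when the antisense has depleted its own binding site, probably by getting the RNA cut there. Effective plasmids would go in the bin. Not every laboratory finds this, so it should be checked gene by gene.

Reanalysis can repair an alignment, but this screen needs a new measurement. Its primary assay should bridge the edge of each targeted region, with one primer inside at about +10 to +30 and the other outside at about +160 to +200. That measures the site without copying antisense or plasmid. Staff should confirm that pure plasmid gives no meaningful product, report downstream readings separately, and retain candidates even when only the bridging signal falls.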